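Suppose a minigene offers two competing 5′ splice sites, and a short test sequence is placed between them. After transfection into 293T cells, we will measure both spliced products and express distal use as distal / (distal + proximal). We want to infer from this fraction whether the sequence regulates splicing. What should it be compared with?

Write each measurement as baseline + insert effect + noise. Subtracting one control leaves candidate effect − control effect, plus noise. Replication shrinks only the noise. The control effect remains, and it can be substantial: supposedly neutral inserts differ, and even published ones can suppress the proximal site.

Sampling unrelated controls reveals how that term varies, though averaging cannot remove a bias they share and isn't proven to improve calls. Therefore measure six to nine, screened against exonic and conserved intronic motifs, and judge candidates against their mean, their spread and their most suppressive member.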